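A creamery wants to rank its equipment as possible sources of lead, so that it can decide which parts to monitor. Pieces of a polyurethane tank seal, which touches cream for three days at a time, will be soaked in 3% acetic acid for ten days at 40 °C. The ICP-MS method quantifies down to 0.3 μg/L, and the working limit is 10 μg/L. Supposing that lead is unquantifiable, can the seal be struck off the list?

A negative result invites doubts about sensitivity, but this method reaches some thirty times below the limit. The weaker link is that one liquid is being asked to speak for a chemically different one. A soak measures only the metal that its liquid can free, and this depends on how the metal is held in the solid. A liquid that attacks one form vigorously may leave another untouched.

Here an aqueous acid represents cream. If the seal holds lead in organic additives, a less polar liquid may reach it more easily, although that explanation is unproven. The acid reading would then be too low, and the creamery would stop watching a possible source.

The seal cannot yet be struck off, because acetic acid is not reliably the worst case for elastomers. The usual dairy simulant, 50% ethanol, can release far more nickel or lead, sometimes over a hundred times more lead, and so turn a wide pass into a failure. Soak separate replicate pieces in each liquid, at 2 mL per cm² including cut edges, for ten days at 40 °C, with blanks for both. Keep the acid, since some rubbers lose more lead to it. Rank the seal on the higher result, and confirm any consequential failure in cream itself.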